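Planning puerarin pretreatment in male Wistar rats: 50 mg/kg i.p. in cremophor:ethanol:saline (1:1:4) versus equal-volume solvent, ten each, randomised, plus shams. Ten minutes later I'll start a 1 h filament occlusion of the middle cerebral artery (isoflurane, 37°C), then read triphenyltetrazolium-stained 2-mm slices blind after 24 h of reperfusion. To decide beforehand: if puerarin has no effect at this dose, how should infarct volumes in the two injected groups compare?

If I imagine ending up with a false difference despite healthy shams, where would it have come from? I'd look first at the solvent, because shams have no infarct for it to modify. Ethanol and cremophor can affect vascular tone, blood pressure and ischaemic injury, and at roughly 1–2 mL/kg I'd be giving about 0.13–0.26 g/kg of ethanol. But both injected groups get the same amount at the same time, so any shift applies to both. It could limit comparison with untreated rats, or hide real protection if it nearly abolished the infarct, which is unlikely after an hour's occlusion. It cannot separate the groups when puerarin does nothing.

The other step the shams can't check is the occlusion itself, since incomplete blockage or a vessel perforation can change an infarct greatly. With randomised animals, the same surgery and controlled temperature, I expect that to add scatter without favouring either group.

So if puerarin has no effect, the two injected groups should have about the same mean infarct volume, differing only by sampling variation. Both should show clear pale infarcts, with essentially none in the shams. The solvent group is the right baseline.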